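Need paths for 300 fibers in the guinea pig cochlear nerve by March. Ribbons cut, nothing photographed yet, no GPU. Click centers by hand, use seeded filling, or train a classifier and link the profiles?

I'd use seeded filling with manual correction, assuming these are myelinated fibers in semithin sections. Myelin makes a good boundary, it needs no GPU, and you can check the paths as you go.

1. Photograph 20 consecutive sections first, stained with toluidine blue or paraphenylenediamine. Use an oil objective at about 0.1 to 0.2 µm per pixel, with fixed lighting and 10 to 15% tile overlap.

2. Align them in Fiji's TrakEM2 and seed 30 fibers. Use a short script to make each filled profile's center seed the next section, stopping for review if the area changes by more than about 40%.

3. Click the same fibers by hand, compare time and errors, and scale up to see what fits before March.

For filling, photograph every section, even just for paths. Cochlear axons are mostly under 4 µm across, so seeds easily miss them, and skipping sections tends to increase total corrections despite fewer images. Before skipping any, rerun the pilot on alternate sections and compare total stops.

Clicking wins if you only need centerlines and the series is short. At two seconds per click, 300 fibers through 100 sections takes about 17 hours before checking. Train a classifier only if uneven staining makes the fills leak often, in which case ilastik runs well on an ordinary CPU.

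Start the full photography as soon as the pilot works, since it may be the slowest step. Leave generous margins because the fibers spiral, and log any missing sections.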